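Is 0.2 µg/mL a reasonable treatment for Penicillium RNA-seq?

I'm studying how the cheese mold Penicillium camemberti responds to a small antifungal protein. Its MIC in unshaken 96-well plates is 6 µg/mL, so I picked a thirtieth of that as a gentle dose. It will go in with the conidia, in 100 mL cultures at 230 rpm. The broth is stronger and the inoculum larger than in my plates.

That dose could leave you without a harvest. With vigorous shaking, growth from conidia can fail at around MIC/60 and drop roughly 95% at MIC/130, even with stronger broth and more inoculum. Evidence beyond one protein and fungus is lacking, so check under your exact flask conditions.

Run an untreated control and halve the dose stepwise from 0.375 to about 0.006 µg/mL, well below MIC/100. Weigh the mycelium and choose repeatable inhibition with enough material. If you're after the immediate response, treat pregrown mycelium for one to three hours instead.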